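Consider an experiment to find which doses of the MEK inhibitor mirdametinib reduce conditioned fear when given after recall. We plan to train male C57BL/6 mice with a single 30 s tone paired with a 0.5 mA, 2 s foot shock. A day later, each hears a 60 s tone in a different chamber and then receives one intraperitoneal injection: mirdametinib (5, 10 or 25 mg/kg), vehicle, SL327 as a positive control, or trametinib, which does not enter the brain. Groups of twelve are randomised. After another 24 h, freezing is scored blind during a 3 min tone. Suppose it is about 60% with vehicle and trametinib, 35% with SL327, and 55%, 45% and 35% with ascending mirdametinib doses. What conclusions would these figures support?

Recalling a fear memory can make it unstable for a few hours, and restabilising it depends partly on MEK and ERK signalling in the amygdala. An inhibitor injected just after recall acts within this window. Because it follows both training and recall, it cannot have altered the original learning or the response to the reminder.

Could the mice freeze less simply because the injection left them unwell or otherwise affected? Testing comes a day later, well after peak exposure, and lingering lethargy would tend to increase immobility. Trametinib also inhibits MEK in the body yet leaves freezing at the vehicle level, so peripheral effects are an unlikely explanation. The fall with SL327 shows that the procedure can detect a reduction.

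The figures therefore support a dose-dependent reduction in conditioned freezing by mirdametinib given after recall, probably through an action in the brain. At 25 mg/kg, freezing falls by 25 percentage points, or about 40% of the vehicle value, matching the positive control. The 10 mg/kg dose gives an intermediate 15-point fall, and 5 mg/kg has little or no effect.

Assuming a rough standard deviation of 15 to 20 points, twelve mice per group gives a standard error of about 6 to 8 points for each difference. On that basis, 25 mg/kg is convincingly effective, 10 mg/kg is suggestive, and 5 mg/kg is indistinguishable from vehicle.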